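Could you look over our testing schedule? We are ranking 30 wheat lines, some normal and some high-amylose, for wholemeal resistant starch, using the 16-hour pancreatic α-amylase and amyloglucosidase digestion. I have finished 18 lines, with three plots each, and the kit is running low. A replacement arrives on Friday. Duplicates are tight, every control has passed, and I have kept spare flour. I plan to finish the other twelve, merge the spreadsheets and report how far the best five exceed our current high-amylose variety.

Save your remaining α-amylase now, because you need it to compare with the replacement. A different enzyme lot can by itself double a wholemeal result, despite matching labelled activity and passing controls. Merging the sheets could put lines in your top five simply because of when you tested them.

1. Check the lot numbers on the enzyme bottles. Reserve enough of one lot to redo everything if necessary.
2. Store aliquots of a normal and a high-amylose wholemeal, and run both with the kit controls from now on.
3. If the lots differ, test these references and a few candidate lines with both over several runs. Keep every other reagent identical, including the amyloglucosidase.
4. For each flour, take ln(new/old) in each run. Find the mean and its t-based confidence limits, then exponentiate all three to get that flour's lot factor and interval.
5. Use one correction only if the factors agree across flours. They may well differ. In that case, or if the old enzyme runs out, reassay all 30 lines with one lot, using identical milling, all three plots and a dry-weight basis.
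6. Run the leading lines and your current variety side by side with each of two lots. Give this priority, because flours respond unequally, and a clear lead with one lot can almost vanish with another. Where lots disagree, show each separately and restrict your claims to their common ground.
7. If you want to trace a disagreement, purify starch from the affected grain and try both lots on it. Steady starch readings beside shifting wholemeal readings point to other flour components. Keep ranking on the flour values.

The evidence is too limited to say how likely your lots are to differ, and these checks cannot identify which is accurate. They will show whether your selections hold with both.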